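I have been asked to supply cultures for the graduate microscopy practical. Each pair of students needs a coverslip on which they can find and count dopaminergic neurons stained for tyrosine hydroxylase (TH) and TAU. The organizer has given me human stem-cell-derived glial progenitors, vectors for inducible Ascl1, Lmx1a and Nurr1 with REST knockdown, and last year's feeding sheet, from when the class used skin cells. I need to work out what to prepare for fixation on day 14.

What the students need is plenty of TH cells, so I should ask whether this sheet suits glia. It calls for NDiff227 with CHIR99021, SMAD inhibitors and valproate. Skin fibroblasts need chemical help, including CHIR99021, although even they do better in N2 with DMEM/F12 and Neurobasal. In glial progenitors, CHIR99021 works against TH induction, and NDiff227 is a poor base as well. Following the sheet could give me handsome TAU staining with hardly any TH to count.

I will therefore replace the base and drop the whole cocktail, which should raise TH efficiency by about an order of magnitude. Doxycycline goes in at 2 µg/mL the day after transduction and stays in. On day 3, I will exchange the glial medium for Neurobasal with B27, GDNF, NT-3, LM22A-4 and dibutyryl-cAMP.

Support for that size of gain is slim, so I will rehearse with both media on separate batches, recording TH per well and per TAU-positive neuron. I will also stain for GFAP and Ki67, because the class will see leftover glia that are still dividing.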